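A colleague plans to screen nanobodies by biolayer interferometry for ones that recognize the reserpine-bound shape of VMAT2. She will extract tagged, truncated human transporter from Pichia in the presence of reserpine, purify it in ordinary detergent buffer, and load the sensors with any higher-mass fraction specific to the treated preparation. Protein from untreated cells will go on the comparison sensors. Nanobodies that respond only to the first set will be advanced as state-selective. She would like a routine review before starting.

Load the target with reserpine after purification, and make both sets of sensors from the same fraction. When this construct meets reserpine only during extraction, a share of it picks up the yeast's cytochrome c oxidase and is recovered with no drug in the site. Her intended bound target would thus be empty transporter carrying a large host enzyme, and the apparent hits could simply recognize that enzyme.

First, she should find out what each size-exclusion peak contains, using a gel and mass spectrometry searched against Pichia proteins. A yellow fraction with many bands points to the oxidase. Extra mass should not be taken for drug loading or for VMAT2 assembling with itself.

Second, she should divide each purified fraction, giving one portion 100 µM reserpine and the other vehicle for 2 hours on ice. The transporter in the oxidase complex binds at this stage, and needs no proton gradient to do so.

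Third, she should measure loading directly, since laboratories do not all agree on these outcomes. She can remove unbound compound from an aliquot of each portion, quantify reserpine per transporter by LC-MS, and deduct the micelle signal seen in a competitor-blocked control. The unshifted fraction needs its own measurement, because it might retain early drug.

Fourth, she should choose a fraction whose vehicle portion is empty and whose dosed portion is well occupied. Oxidase-free protein is the simpler target if it meets that standard. If she uses the complex, both sensor sets will carry oxidase, so antibodies to it should respond on both.

Finally, she should keep reserpine in the buffers for the bound-state sensors, with matched solvent for the others. Useful binding survives one drug-free sizing run, but that does not guarantee it through repeated sensor washes.

With those changes, she should run the screen and advance the nanobodies that prefer the dosed member of the pair.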